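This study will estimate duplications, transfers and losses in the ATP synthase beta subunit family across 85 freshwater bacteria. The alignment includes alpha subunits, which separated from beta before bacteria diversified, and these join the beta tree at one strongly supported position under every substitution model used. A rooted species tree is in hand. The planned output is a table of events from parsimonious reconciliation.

Hastily letting the software reroot this tree could replace a well-supported root and distort the event table. When reconciliation must find the root, a transfer cost of 5 helps, and minimal ancestor deviation is preferable for noisy or transfer-rich trees. Here the alpha outgroup already supplies the root, and that cost advice is not known to improve counts.

We will therefore root on the outgroup, prune it, and reconcile with the root fixed at the customary loss/duplication/transfer costs of 1/2/3. We will report ranges across equally parsimonious solutions.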